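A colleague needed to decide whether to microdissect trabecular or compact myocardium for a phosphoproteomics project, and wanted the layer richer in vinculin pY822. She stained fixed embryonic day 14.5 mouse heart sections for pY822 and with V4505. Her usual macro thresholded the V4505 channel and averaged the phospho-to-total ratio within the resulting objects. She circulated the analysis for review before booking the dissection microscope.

This analysis cannot yet support the choice of layer, because the macro probably excluded most of the pY822. In developing mouse heart, that signal is mainly in cytoplasmic puncta that V4505 does not label, perhaps because an altered conformation conceals its epitope. The macro therefore compares adhesions, and its ratio divides one pool by another without measuring a fraction phosphorylated.

She should drop the V4505 mask and stain adjacent sections for pY822, alpha-actinin, and N-cadherin. In thin confocal planes, she should outline complete cardiomyocytes using the latter two markers, set thresholds from negative controls, and rank the layers by background-subtracted mean pY822 over the full cardiomyocyte area. Dividing the junctional mean by the cytoplasmic mean will show whether its distribution also differs.

Before committing tissue, she should confirm that her staining gives puncta in wild-type newborn heart and loses them in Y822F heart. Phosphatase treatment and another phospho-antibody are less decisive substitutes. A punctum's lack of V4505 staining is no reason to reject it.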